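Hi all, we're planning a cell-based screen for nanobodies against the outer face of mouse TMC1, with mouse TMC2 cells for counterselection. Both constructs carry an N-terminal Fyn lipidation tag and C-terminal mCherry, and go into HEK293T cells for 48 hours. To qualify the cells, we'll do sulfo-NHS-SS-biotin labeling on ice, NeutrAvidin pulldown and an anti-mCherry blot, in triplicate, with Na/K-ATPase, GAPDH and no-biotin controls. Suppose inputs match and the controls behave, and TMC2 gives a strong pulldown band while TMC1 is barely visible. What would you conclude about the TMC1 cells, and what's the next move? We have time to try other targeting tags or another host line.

To appear in that pulldown lane, TMC1 has to be made, reach the surface, react with the reagent, survive extraction and come off the beads. Matched inputs, assuming they are cleared lysates showing full-length protein, argue against poor expression or solubilization. Na/K-ATPase shows that labeling and capture worked, while the GAPDH and no-biotin controls make leaky cells or sticky beads unlikely explanations for the TMC2 band. Selective loss on the beads is possible, but reduction cleaves the linker regardless of which protein carries it.

That leaves delivery and labeling. TMC1 could well be stuck in the ER, since a Fyn tag doesn't guarantee export. But it could also be sitting in the plasma membrane and leaving your experiment in the flow-through. The reagent needs accessible extracellular primary amines, essentially lysines here, and the two paralogs have different loop sequences. Their lysines may also be differently shielded by folding or glycans. None of your controls tests whether surface TMC1 can be labeled, and triplicates would simply reproduce any such difference. Counting lysines wouldn't establish their exposure either.

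The distinction matters because a nanobody doesn't need a reactive lysine. Poorly labeled cells could be perfectly good screening material, and if you tried new tags or hosts with the same readout, you could reject every one that worked.

I would therefore conclude only that little TMC1 was recovered by biotinylation, with its surface abundance still unresolved. Keep the Fyn tag and HEK293T for now, insert an HA epitope into corresponding predicted extracellular loops of both proteins, and stain live, unpermeabilized cells for flow cytometry, comparing at matched mCherry. Use two insertion positions, since any one could be hidden or disrupt trafficking. TMC2 serves as your positive reference.

If TMC1 stains clearly above the HA-free parent construct, go ahead with the screen using your original cells. If it stays near background at both positions while TMC2 stains, poor delivery becomes the likely explanation, and that is when to spend time on other tags or another host.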